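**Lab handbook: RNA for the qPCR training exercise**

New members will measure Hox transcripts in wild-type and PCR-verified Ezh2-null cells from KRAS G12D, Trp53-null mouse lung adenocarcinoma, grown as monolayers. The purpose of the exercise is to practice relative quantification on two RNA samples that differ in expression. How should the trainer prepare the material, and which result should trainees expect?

Deleting Ezh2 raises Hox expression when these cells grow as monolayers. That response misleads people who use it to infer what EZH2 represses in a tumor, because Hox genes remain silent in null tumoroids and tumors. This exercise needs only an expression difference between the samples being pipetted, so ordinary plates are the right source.

1. Grow both genotypes in the usual medium and harvest at similar density, so that genotype is the main difference between them.
2. Extract RNA and treat it with DNase, because genomic DNA can add signal.
3. Reverse-transcribe equal amounts, so that the samples are comparable.
4. Run the Hox assays with a stable reference gene and the standard no-template and no-reverse-transcriptase wells. The reference corrects for input, and the blanks reveal contamination.
5. Subtract the reference Ct from the Hox Ct, then subtract the wild-type value from the null value. This gives ΔΔCt, and the fold change is 2^(−ΔΔCt) because the product roughly doubles each cycle.

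Hand out the monolayer RNA, and mark higher Hox expression in the null sample as the correct answer.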